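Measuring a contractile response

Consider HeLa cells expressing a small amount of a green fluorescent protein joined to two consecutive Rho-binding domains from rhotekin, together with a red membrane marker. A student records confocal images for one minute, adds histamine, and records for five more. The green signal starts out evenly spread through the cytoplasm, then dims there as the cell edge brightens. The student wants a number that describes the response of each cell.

Repeating a binding domain calls for caution when it puts a sensor on the membrane before any stimulus. This happens with two directly joined WASp CRIB domains, even under a weak promoter. Such Cdc42 sensors are better rebuilt with the fluorescent protein between the domains, or with one domain on a dimeric tag.

The domains here come from rhotekin, for which repetition is an effective way to strengthen the sensor. The even starting distribution also shows that the baseline is usable. Keep the construct and analyze it in the ordinary way.

1. Subtract the intensity of a cell-free area from every frame.
2. Draw a cytosolic region that avoids the nucleus and the edge.
3. Average the frames preceding histamine to obtain "before", and a fixed window around the response peak to obtain "after".
4. Report percent depletion as 100 × (1 − after/before).
5. Confirm that the membrane-to-cytosol ratio rises, using the red marker to rule out contraction as the explanation.

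Relocation that passes this check can be read as activation of endogenous Rho.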